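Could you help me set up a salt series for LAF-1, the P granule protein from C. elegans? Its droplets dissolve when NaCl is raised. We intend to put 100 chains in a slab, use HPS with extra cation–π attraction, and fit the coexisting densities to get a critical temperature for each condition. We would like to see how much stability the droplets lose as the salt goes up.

Most people would simply shorten the screening length, but that assumes the Coulomb term is holding the condensate together. In this model, full-length FUS keeps statistically the same critical temperature without that term, and barely responds to twice its strength, despite dissolving at intermediate salt in reality. Its low-salt reference takes a fourfold Coulomb prefactor, which adds about 4% to the critical temperature.

LAF-1 may behave differently, so first compare replicate slabs at Coulomb weights of zero and one, with screening fixed. If zero gives a clearly lower critical temperature, begin at one. If they match, begin at four.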